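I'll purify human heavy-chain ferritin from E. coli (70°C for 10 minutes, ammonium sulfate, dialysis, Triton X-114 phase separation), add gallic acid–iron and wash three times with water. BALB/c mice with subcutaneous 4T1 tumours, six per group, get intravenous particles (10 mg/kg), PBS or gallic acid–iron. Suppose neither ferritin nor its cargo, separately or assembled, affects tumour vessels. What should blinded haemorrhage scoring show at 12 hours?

Haemorrhage scores should be low and similar in all three groups at 12 hours, with the particle group indistinguishable from PBS and gallic acid–iron. Some sections may contain small patches of extravasated red cells, because 4T1 tumours have leaky vessels and develop spontaneous necrosis, but these should be scattered across the groups.

Since the ferritin comes from E. coli, the other possible cause of bleeding is endotoxin, which can induce TNF and haemorrhagic necrosis in tumours within this interval. The question is how much reaches the mouse. At 10 mg/kg, a 20 g animal receives about 0.2 mg of particles. Obvious tumour haemorrhage generally takes roughly micrograms of lipopolysaccharide or more, and delivering even one microgram would require about 50,000 endotoxin units per milligram.

Heating, dialysis and water washes would not reliably remove endotoxin, but Triton X-114 separation is included for that purpose. It draws lipopolysaccharide into the detergent phase, typically removing around 99%, while ferritin stays in the aqueous phase. Even a poor residual level of 1,000 units per milligram would deliver only about 20 ng per mouse, some fiftyfold below one microgram. Carryover is therefore very unlikely to move the scores.

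With no vascular action from the protein or its cargo, the blinded reader should find overlapping scores among the three sets of six mice, and particle-treated tumours should show only the background bleeding seen with PBS.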